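A Raman spectroscopist would naturally assume that comparing a liquid crystal's signal with an electric field off and on isolates molecular rotation. But switching also changes the refractive index and moves the focus, inflating apparent differences between depths. Dividing by a band insensitive to orientation corrects this.

A cell biologist might likewise trust the dye resazurin to count cells. Yet anti-androgens can increase its fluorescence in hormone-starved prostate cancer monolayers with no growth, apparently through greater conversion per cell. By different mechanisms, both treatments change how much signal the sample yields.

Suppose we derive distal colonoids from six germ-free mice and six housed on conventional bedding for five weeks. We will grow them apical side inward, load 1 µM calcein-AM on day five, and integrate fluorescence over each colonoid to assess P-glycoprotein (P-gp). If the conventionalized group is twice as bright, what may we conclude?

Our comparison assumes equal signal yield from differently treated samples, and an unequal yield would masquerade as the effect we seek. Colonization stands where the field and drug did, and esterase cleavage where focusing and dye conversion did. Faster cleavage would make efflux look reduced. Unlike the spectroscopist, we cannot divide the error away, because cleavage competes with pumping.

Colonization can markedly induce both carboxylesterases and P-gp, and the esterases are a probable, unconfirmed source of extra brightness. Our colonoids also hold exported dye in their lumens. Efflux could therefore be higher, lower or unchanged.

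1. Report the brightness difference without suggesting reduced P-gp activity.
2. Measure initial hydrolysis per unit lysate protein, only to detect confounding.
3. Grow insert monolayers, and verify polarity and barrier integrity in each group.
4. Measure rhodamine 123 transport both ways, with and without tariquidar.
5. Compare inhibitor-sensitive efflux, treating each mouse as one replicate.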